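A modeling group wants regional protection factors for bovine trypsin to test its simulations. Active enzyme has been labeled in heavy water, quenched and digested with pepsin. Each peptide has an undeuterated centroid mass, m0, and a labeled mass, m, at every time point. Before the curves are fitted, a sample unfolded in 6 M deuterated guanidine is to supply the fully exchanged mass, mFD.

If a peptide can carry deuterium mass D, exchanges fraction f and retains fraction r, then m − m0 = fDr and mFD − m0 = Dr. Therefore f = (m − m0)/(mFD − m0).

This cancellation requires the same peptide in the control. However, trypsin that is still folded may cut unfolded neighbors after lysine and arginine, destroying those peptides. Inhibit one portion before adding guanidine. Because covalent inhibition can hide the catalytic peptide, prepare another without inhibitor. Evidence for such losses is thin, so check which peptides inhibition rescues, and use their inhibited mFD before fitting.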